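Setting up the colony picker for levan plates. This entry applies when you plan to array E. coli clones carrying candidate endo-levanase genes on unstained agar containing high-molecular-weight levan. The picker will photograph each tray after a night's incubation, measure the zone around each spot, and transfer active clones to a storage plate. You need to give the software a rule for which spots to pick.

The camera detects zones as changes in agar opacity, and activity can shift opacity either way. On roughly 5 MDa levan, E. coli expressing the endo-levanase BT1760 can cloud the agar, which a clearing-only rule misses. Other enzymes need checking.

1. Image expressing and empty-vector cells, plus active and heat-inactivated enzyme, with and without levan. Useful clouding must require both active enzyme and levan.
2. Run melted zone plugs on thin-layer chromatography (TLC), because oligosaccharide ladders absent from control and distant agar indicate endo-cleavage.
3. If clouding fails either check, screen by TLC. Otherwise, pick both cloudy and clear zones and confirm each by TLC.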